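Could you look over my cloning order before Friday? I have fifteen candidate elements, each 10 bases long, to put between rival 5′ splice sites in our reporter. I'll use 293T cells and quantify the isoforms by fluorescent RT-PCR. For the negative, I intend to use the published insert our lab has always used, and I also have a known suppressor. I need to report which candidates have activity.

Add six unrelated negative 10-mers to the order. Inserts meant to be inert don't agree in this reporter, and publication is no guarantee against suppression of the proximal site. If yours suppresses, equally strong candidates will seem to do nothing.

Screen the newcomers against exonic enhancers, exonic silencers and conserved intronic motifs. Search your old insert too. Should it prove active and carry an intronic motif, that would be the likely culprit, although a chance match is possible.

Transfect all constructs side by side in triplicate and take distal / (distal + proximal). If the known suppressor doesn't clearly raise this, troubleshoot and repeat. Remove only negatives with both a motif and its expected shift, and disclose them.

Assess candidates against the negatives' average by t test at p < 0.01, then against their spread and the strongest suppressor among them. This shows bias and scatter without explaining either, and isn't established as more accurate.

Return to your usual insert alone only if it sits centrally and the spread is far smaller than your effects. Otherwise, keep the panel and retest earlier calls.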